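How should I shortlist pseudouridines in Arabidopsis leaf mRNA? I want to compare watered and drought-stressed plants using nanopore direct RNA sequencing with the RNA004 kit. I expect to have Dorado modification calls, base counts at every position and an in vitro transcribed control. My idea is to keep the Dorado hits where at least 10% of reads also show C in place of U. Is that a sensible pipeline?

That last filter can throw away real sites. The evidence comes from synthetic RNA, where certain completely modified positions fall short of 10% C even though Dorado picks them up in the great majority of reads. I wouldn't let it veto a plant site either.

For each condition, mask your line's genomic variants and use positions with at least 20 reads called as U. Work out what fraction of those reads Dorado marks as pseudouridine. Run the control with the same settings, take off its false-positive rate for the 9-mer centred on your position, and shortlist anything still at 20% or more. Don't read drought-induced changes in C fraction as changes in occupancy, because mismatch doesn't measure that.

Not every lab gets the same result here, so look at a handful of independently mapped, highly modified leaf sites with 20 or more reads, next to your control. Clearly elevated C is worth keeping as corroboration. If neither signal appears, try a synthetic standard before believing your negatives. If Dorado alone lights up, delete the 10% filter.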